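A marker is only known to be exclusive in the places where someone has checked. I've been reading about Eagle, a protein classically assigned to four neural stem cells per half-segment of the fly embryo. The thorax has a fifth, sitting just where a different one lies in the abdomen. Matching by Eagle and position picks the wrong cell, and staining for another protein, Msh, exposes the swap.

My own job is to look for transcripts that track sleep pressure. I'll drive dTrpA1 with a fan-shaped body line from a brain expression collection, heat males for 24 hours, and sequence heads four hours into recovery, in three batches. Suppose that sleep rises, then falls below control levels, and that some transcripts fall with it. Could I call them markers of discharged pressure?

My driver is doing Eagle's job, and the ventral nerve cord is my thorax, a region where it may mark cells that aren't on the list. Collecting only heads doesn't help, since the whole fly is warmed and cord neurons can change its behaviour. The transcripts might simply reflect wakefulness caused by those neurons. And whereas the embryologist needs only another stain, I need to take the extra cells out of play.

The rise and the fall can depend on different cells within a driver, with the fall probably coming from the cord. That's established for only one line, so I'll test mine before sequencing. I'll run it with and without tsh-Gal80, with parental controls, and check that GFP is lost from the cord but kept in the target. Then I'll test Gal80's effect on each phase. If an equally strong rise is followed by no fall, I can't label those transcripts homeostatic.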